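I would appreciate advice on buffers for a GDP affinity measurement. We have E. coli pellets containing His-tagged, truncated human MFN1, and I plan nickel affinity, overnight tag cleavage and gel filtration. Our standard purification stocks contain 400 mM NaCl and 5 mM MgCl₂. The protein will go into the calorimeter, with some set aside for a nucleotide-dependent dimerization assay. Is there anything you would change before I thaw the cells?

Your standard stocks are suitable. Those conditions cause trouble with truncated MFN2, which releases GDP slowly and stays dimeric after hydrolysis, so it reaches the end of purification still carrying bacterial nucleotide. That protein needs magnesium-free buffers with 1 M NaCl, followed by dialysis at 800 mM. Your construct is MFN1, which releases GDP roughly ten times faster and does not need stripping.

Keep 400 mM NaCl and 5 mM MgCl₂ and proceed in the cold. Lyse the cells, bind the cleared extract to Ni-NTA, wash with low imidazole and elute with high imidazole. Cleave overnight, remove the tag and protease, and collect the monomer peak from gel filtration.

For calorimetry, equilibrate the protein in your magnesium-containing assay buffer without DTT. Dissolve the GDP in that same batch of buffer, check its pH, and measure both concentrations. Run GDP into buffer alone to obtain the heat of dilution, and subtract it before fitting. For dimerization, run an untreated sample alongside those given nucleotide, as you normally would.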